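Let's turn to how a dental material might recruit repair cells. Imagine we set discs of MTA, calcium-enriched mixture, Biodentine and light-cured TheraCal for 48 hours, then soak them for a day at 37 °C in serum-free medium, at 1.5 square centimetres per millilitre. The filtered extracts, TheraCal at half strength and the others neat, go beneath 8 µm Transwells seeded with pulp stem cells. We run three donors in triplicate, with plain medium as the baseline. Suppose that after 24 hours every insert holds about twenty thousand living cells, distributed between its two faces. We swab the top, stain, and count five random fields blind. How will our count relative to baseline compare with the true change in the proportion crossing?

Our count relative to baseline will match the true change in the proportion crossing, apart from ordinary sampling scatter. If an extract doubles the fraction of cells that cross, we should count about twice as many per field.

The reason is that the number on the underside equals the number of living cells in the insert multiplied by the fraction that crossed. We might wonder whether toxicity distorts this, since these cements release alkali and TheraCal can also leach resin components. An extract that killed half the cells could halve our count without changing the survivors' tendency to migrate. But that requires the living totals to differ, and here every insert ends with about twenty thousand. Neither death nor proliferation has shifted the denominator, so it cancels when we divide by baseline. For illustration, 10% crossing in plain medium and 20% with an extract would put two thousand and four thousand cells underneath, giving a ratio of two either way.

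The counting preserves that ratio. Swabbing removes the cells that stayed on top, random fields sample the same share of each membrane, and blinding keeps our expectations out of the tally. Five fields will give some scatter, which the triplicates reduce. We therefore average the inserts for each donor, divide by that donor's baseline, and report the three donor ratios as our estimate of the fold change in the proportion crossing.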